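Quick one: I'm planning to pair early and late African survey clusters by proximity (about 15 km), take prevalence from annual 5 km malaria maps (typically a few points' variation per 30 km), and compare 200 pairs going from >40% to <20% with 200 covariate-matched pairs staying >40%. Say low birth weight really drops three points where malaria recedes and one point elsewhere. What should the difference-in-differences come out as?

It should come out at about minus two percentage points, meaning that low birth weight falls two points more where malaria recedes. That is the three-point drop in the declining pairs minus the one-point drop in the pairs that stay high.

The thing I'd check is that your early and late clusters are different places, so some of an apparent decline could be geography. For that to matter, moving 15 km would have to change mapped prevalence by a good fraction of the fall you require, which is more than 20 points. At a few points per 30 km, the typical mismatch is only about one or two points. That might move a borderline pair across a threshold, but it won't make an area with stable high transmission look like one that went from above 40% to below 20%. Your declining group will be made up of places where mapped prevalence really fell.

Neighbouring clusters will also differ somewhat in their underlying birth weights. With no reason for the later cluster to be consistently the healthier one, those differences tend to average out over 200 pairs, and any shift common to both groups is removed by the subtraction. Reading the two points as the effect of malaria receding rests on the usual assumption that the declining areas would otherwise have had the same one-point improvement, which is what your covariate matching is there to support.

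Your actual estimate will scatter around that value according to the number of births per cluster, so use an interval that allows for clustering and pairing. The 15 km pairing is fine as planned, and minus two points is the figure to use in your power calculation.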